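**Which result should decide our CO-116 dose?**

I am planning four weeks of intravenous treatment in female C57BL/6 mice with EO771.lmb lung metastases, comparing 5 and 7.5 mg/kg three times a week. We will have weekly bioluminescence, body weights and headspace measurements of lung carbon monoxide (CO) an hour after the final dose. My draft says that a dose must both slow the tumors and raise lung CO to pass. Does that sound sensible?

Delete the CO requirement, and judge each dose by tolerability and tumor growth against its matched CO-depleted product. In your model, an effective dose can leave treated and control lungs both near 9 pmol/mg at one hour, probably because variation in the animals' own CO masks a small, brief addition. Your draft could therefore fail a dose that works. Compare the slopes of log bioluminescence, clustering by mouse. Pass the lowest tolerated dose with meaningful slowing and a 95% confidence interval for the slope difference wholly below zero, with or without extra CO.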